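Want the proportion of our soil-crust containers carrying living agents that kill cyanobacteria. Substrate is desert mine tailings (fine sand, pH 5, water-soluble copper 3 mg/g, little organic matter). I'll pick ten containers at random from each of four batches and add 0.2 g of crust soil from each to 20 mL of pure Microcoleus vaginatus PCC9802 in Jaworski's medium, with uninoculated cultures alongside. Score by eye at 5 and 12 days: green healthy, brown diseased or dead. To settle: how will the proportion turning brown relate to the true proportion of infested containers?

At face value, each brown culture marks an infested container, so the brown fraction of the 40 would estimate prevalence.

But the soil brings copper with it. At 3 mg/g, 0.2 g supplies 0.6 mg in 20 mL, which is 30 mg/L or roughly 470 µM. Cyanobacteria are generally harmed at a few micromolar. The EDTA in Jaworski's medium can bind only about 10 µM, and even if precipitation and adsorption removed nine-tenths of the copper, the remainder would be toxic. The uninoculated cultures receive no soil, so they will stay green and make the deaths look biological.

I need to pair each sample with a sterilised portion of the same soil. I should also wash out the soluble copper while retaining cells and particles, confirm that sterilised washed soil leaves cultures green, and passage brown cultures into fresh ones, since a living agent will multiply while copper dilutes away.

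As designed, nearly all soil-treated cultures should die whether infested or not, so browning will overestimate prevalence and cannot measure it.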